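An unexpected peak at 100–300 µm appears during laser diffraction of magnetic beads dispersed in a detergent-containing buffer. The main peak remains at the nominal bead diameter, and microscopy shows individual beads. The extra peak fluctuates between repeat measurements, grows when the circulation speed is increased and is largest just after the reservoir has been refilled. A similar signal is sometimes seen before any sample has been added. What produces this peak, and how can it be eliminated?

The peak is almost certainly air bubbles. Refilling and fast circulation entrain air, detergent stabilises it, and a signal without sample rules out bead aggregates.

- Degas the buffer, let it reach instrument temperature and refill gently down the wall, keeping the stirrer well covered.
- Cycle the pump on and off to release trapped air, then wait a few minutes before taking a fresh background.
- Use the lowest speed that keeps the beads suspended, and the least detergent that keeps them dispersed.

Confirm the fix by running a blank at your working speed before adding beads. If the peak persists, clean the cell and check the tubing connections for air leaks. Avoid simply excluding that size range in software, since this would hide real aggregates in later samples.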